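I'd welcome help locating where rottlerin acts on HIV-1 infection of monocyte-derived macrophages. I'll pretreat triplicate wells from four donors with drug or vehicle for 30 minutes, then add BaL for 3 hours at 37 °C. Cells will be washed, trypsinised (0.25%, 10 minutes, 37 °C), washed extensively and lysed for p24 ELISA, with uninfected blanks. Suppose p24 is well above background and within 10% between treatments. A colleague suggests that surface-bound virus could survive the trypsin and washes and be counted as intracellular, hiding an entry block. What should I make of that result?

For surface virus to hide a substantial drop in uptake, it would have to survive stripping well enough to supply most of your signal. Ten minutes in 0.25% trypsin at 37 °C, followed by extensive washing, should remove most exposed virions, while three warm hours gives macrophages ample time to internalise virus. A small residue could shrink a difference slightly, but is unlikely to turn a strong block into agreement within 10%.

The ELISA counts virus in endosomes as well as in the cytosol, so the step you are measuring is internalisation. I would conclude that rottlerin leaves uptake essentially unchanged and look for its action in the subsequent steps, from fusion and reverse transcription onward.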